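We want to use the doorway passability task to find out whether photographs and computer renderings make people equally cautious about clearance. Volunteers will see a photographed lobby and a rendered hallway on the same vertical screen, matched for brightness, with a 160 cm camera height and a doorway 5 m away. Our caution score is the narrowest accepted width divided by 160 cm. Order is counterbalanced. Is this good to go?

You are treating two displays as perceptually matched because a technical setting is matched. If viewers experience that setting differently, the difference ends up in your score under another name.

Equal camera heights don't ensure equal experienced eye heights. People can put their eye level well away from the vanishing point, enough to make subjective height about a quarter too large in one scene and a quarter too small in another. Raising a depicted floor can draw it upward as well. The cause isn't known, so I couldn't predict the direction for your pictures. But if people size doorways against that height, whichever scene gives the greater value will demand wider openings, and you would call that caution.

Finish each session by showing both scenes again, from the same posture, with a 90 cm doorway. Ask for six to ten settings of a horizontal line to eye level, starting equally often above and below, and mix in a blank screen to catch general bias. For each person and scene, multiply the mean screen height above the doorway base by 5 m divided by your viewing distance. Report width over that height together with your original score, and hold off calling a difference caution if it appears only in the original.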